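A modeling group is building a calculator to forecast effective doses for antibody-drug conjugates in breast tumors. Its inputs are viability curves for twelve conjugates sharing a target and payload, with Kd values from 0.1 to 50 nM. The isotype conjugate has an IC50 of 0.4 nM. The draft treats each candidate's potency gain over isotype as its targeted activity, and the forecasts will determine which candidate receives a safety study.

Start with how a cultured cell acquires payload. At concentration C, delivery is approximately aC + bC/(C + Kd), ignoring avidity. The first term represents pinocytosis and free drug, and the second represents uptake through the target.

The isotype reaches half-maximal killing through the first term alone at 0.4 nM. A candidate can distinguish itself only if its second term is appreciable by then. At that concentration, occupancy is 80% for the tightest binder and under 1% for the weakest, which may therefore score zero.

In animals, concentrations can be much higher, and delivery also depends on distribution and persistence. Tight binding favors capture near vessels and target-mediated clearance. A zero-scoring conjugate can thus need the lowest dose, so the score is unsafe even as a filter.

It follows that well-made conjugates should qualify through specific binding and internalization. Fit the forecasts to xenografts given equimolar, equally loaded conjugates, including isotype, in descending threefold doses. Record six to seven weeks of growth and at least three of exposure. Nominate on durable low-dose control and tolerability. This argument supplies no optimal Kd, so each target needs its own measurements.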